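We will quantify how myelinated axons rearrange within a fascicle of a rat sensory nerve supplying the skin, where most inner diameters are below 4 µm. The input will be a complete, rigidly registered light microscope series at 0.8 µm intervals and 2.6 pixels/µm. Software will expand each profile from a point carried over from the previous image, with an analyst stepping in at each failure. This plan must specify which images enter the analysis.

Thin axons in such a series need more manual corrections overall when sections are omitted, since the failure rate climbs faster than the step count drops. Alternate sections would add approximately a third.

We regard displacement or reshaping of profiles across gaps as the leading explanation, and would abandon it if the extra failures occurred mainly in unchanged profiles with the carried point well inside. The choice of spacing rests on the correction burden itself. We will therefore analyze every 0.8 µm section, allowing one intervention per axon per twenty images.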